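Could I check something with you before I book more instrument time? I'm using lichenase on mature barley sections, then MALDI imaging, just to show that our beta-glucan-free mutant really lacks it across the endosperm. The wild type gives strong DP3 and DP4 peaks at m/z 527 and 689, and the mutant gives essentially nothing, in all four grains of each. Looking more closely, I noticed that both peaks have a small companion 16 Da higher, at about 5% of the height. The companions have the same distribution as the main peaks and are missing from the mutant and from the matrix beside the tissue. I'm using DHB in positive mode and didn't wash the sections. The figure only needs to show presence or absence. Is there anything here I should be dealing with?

No, nothing here needs fixing. The companions are almost certainly potassium adducts of the same two oligosaccharides. Your peaks at m/z 527 and 689 are the sodium adducts of DP3 and DP4, and potassium is 16 Da heavier than sodium, which gives 543 and 705. Grain contains plenty of potassium, so these are expected from unwashed sections with DHB in positive mode.

Their behaviour fits, too. They follow the main peaks and disappear wherever there is no digested beta-glucan to carry the charge. At about 5% of the height, they take far too little signal to affect a presence or absence result, so there is no reason to add a wash or extra sodium. With the same clear contrast in four grains of each genotype, I'd make the figure from the data you have:

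1. Show m/z 527 and 689 with the same mass window and intensity scale for both genotypes. Automatic scaling would stretch the mutant's noise until it looked like signal.

2. Put an optical image or tissue outline with each ion image, so readers can see that the dark mutant panel contains an intact endosperm.

3. Add a mean endosperm spectrum for each genotype on matching axes, labelling 543 and 705 as potassium adducts. They don't need their own images.

4. State in the legend that the images show sodium adducts and represent four grains per genotype.

For the text, you could write, "Lichenase-released DP3 and DP4 oligosaccharides were abundant in wild-type endosperm and were not detected above background in the mutant." You don't need to book more instrument time on account of these peaks.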